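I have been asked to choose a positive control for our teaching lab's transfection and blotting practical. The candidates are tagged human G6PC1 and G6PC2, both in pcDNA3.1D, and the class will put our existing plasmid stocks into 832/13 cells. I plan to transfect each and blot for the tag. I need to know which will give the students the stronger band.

Each band will reflect a coding sequence and its vector acting together. In these cells, pcDNA3.1D limits G6PC2 far more than G6PC1, while pJPA5 roughly evens them out. If I wanted to attribute the gap to the proteins, I would need both in a second vector.

But the class will use these very plasmids, so I only need to know which protein accumulates more from this backbone. One vector answers that. I'll transfect equal doses, compare bands corrected for loading, and hand over the stronger construct, which I expect to be G6PC1.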